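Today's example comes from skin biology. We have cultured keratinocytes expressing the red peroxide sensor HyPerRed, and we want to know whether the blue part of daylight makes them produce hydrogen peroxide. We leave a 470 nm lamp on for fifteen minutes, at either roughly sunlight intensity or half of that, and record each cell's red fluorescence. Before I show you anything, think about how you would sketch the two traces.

Notice that the lamp shines on the sensor throughout. Blue light bleaches HyPerRed, and that loss keeps accumulating, whereas oxidation can at most roughly double its brightness. So sketch about two flat minutes, then a fall, with the stronger light lower even if it makes more peroxide. That timing comes from yeast, so check it in keratinocytes.

To see peroxide, illuminate cells carrying the insensitive C199S variant identically. Normalize every cell to its starting brightness, then divide sensor values by the C199S mean at the same time and intensity. Peroxide means less fading, which lifts this ratio above one.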